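Ten minutes into an assay, a refolded enzyme may still be gathering speed. Its subunits must assemble before they work, and a helper protein delays them by repeatedly binding them. The initial rate therefore counts recoverable enzyme as lost.

Likewise, certain Toxoplasma mutants survive the drug atovaquone but grow too slowly to clear visible patches in host cells within the customary week. They seem dead unless given about twelve days. Both measurements mistake lateness for inability, because faster cases set the timetable.

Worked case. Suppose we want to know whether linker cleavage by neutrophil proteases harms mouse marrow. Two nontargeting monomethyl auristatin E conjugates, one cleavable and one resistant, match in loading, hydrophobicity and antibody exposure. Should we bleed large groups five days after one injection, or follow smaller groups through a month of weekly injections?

Day 5 corresponds to the initial rate and the week-old culture. In rats, injury that early appears to follow hydrophobicity, whereas cleavage seems to cause cumulative damage. We should suspect that the large groups could tie and falsely acquit cleavage. Unlike the enzyme, though, this effect probably needs renewed exposure as well as time.

Choose the month. Establish a tolerable repeated dose and check linker stability in mouse plasma, then inject on days 1, 8, 15 and 22, alongside vehicle controls. Count neutrophils and reticulocytes on days 8, 22 and 29. If mice resemble rats, the groups should separate late, so make that comparison primary and confirm it with day 29 marrow histology.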